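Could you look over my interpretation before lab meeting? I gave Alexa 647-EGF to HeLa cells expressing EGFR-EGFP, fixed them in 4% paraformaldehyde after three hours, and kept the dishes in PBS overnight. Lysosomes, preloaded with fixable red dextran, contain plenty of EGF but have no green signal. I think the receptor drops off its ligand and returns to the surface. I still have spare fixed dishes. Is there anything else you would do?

Permeabilize some spares before claiming recycling. Acid quenches EGFP, and lysosomal GFP can stay dark even after fixation and storage in PBS.

Give half the dishes 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. Image treated and untreated dishes in neutral buffer at identical settings, then compare background-subtracted GFP inside the dextran spots.

If green appears, the tag reached lysosomes and was hidden. If it doesn't, try receptor antibodies and lysosomal protease inhibitors next. Evidence for this unmasking is limited, and residual acidity is an unproven explanation, so let your paired dishes decide.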